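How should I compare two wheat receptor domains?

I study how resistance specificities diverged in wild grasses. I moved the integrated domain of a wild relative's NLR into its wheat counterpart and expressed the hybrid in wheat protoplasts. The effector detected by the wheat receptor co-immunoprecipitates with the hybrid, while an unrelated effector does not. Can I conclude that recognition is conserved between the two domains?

You cannot yet, because the wheat portion could supply that band by itself. Repeat the experiment with the wheat receptor, the hybrid and a construct whose integrated domain is cut out, and measure effector binding to the purified wild domain. Decide recognition by effector-dependent protoplast death with the appropriate helper. A band that persists without the domain, alongside no direct binding and no hybrid activation, points to unproductive contact elsewhere. The limited evidence for this behaviour comes from rice, so include the deletion from the start in each wheat comparison.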